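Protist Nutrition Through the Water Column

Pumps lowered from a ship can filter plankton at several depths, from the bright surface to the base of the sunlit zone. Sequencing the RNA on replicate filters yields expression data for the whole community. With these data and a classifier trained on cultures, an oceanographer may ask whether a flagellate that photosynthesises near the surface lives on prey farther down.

Assign transcripts to species twice, using different reference databases, and accept a predicted change with depth only when both versions and their pathway expression support it. A species bin holds only what its reference can recognise. Gaps reach the classifier as unexpressed genes and can reverse its verdict. Neither high accuracy on cultures nor resampling of reads tests for this bias.

1. Select two databases, for example EukProt and PhyloDB. Inspect their coverage and supplement missing regional taxa with transcriptomes. Record sources common to both, which weaken the value of agreement.
2. Run the same protein search against each. Best hits exceeding 90% identity provide a practical, unvalidated starting rule for bins.
3. Tabulate Pfam expression by species, filter and database. Retain the model's selected features, enter zeros for absent ones, and use the scaler fitted during training. Exclude profiles failing the model's completeness requirement, such as more than 800 expressed Pfams.
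4. Take the majority call among replicates at each depth, keeping databases apart.
5. Draw the depth profiles in adjacent panels, distinguishing conflicts from inadequate data. A transition confined to one panel is unresolved. Examine which contigs and model features differ between the bins.
6. Total each bin's transcripts per million by KEGG pathway. Across depths, set photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. The last three also occur in phototrophs and merely suggest feeding.
7. Judge all calls, including unanimous ones, against these totals and established biology. A supposed phototroph with scarcely any photosynthesis transcripts is doubtful, while a supposed heterotroph rich in them may be a mixotroph.

The evidence for database effects comes from few taxa and does not establish which database is better or whether merging them helps. The paired analysis shows whether the organism at hand is affected. Demonstrating that it eats at depth requires measuring ingestion.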